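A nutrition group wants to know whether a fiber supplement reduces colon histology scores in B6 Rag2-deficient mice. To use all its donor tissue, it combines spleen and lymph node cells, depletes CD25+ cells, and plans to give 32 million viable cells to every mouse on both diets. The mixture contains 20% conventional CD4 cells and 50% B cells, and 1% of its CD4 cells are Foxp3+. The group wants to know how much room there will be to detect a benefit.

The detectable benefit cannot exceed the disease in controls, so derive their outcome first.

1. Controls develop colitis unless the graft restores regulatory T cells. Restoration requires a large conventional CD4 pool, around 6 million, plus B cells and residual CD25−Foxp3+ cells. Ten million B cells and a residual fraction near 1% of CD4 cells are sufficient.
2. Each subset's number equals total cells times its fraction. Here that gives 6.4 million conventional cells and 16 million B cells, with the residual cells also present.
3. All three requirements are met. Although this many purified CD4 cells would cause colitis, the mixture may leave both diet groups healthy and conceal any benefit.
4. Set the conventional dose to 3 million instead. The total becomes 3 million ÷ 0.20 = 15 million cells. Alternatively, remove the B cells.

These approximate thresholds come from sparse evidence on splenocytes, and diet can alter the microbiota. Pilot both doses on the control diet, measure blood Foxp3+ frequencies among CD4 cells on days 14 and 28, and let day-28 histology decide.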